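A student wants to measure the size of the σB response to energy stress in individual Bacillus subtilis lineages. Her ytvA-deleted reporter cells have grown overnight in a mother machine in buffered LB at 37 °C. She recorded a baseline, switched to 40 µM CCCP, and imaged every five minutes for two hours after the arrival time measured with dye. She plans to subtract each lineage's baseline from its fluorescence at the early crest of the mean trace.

Write the fluorescence of lineage i as F(t) = B + A × f(t), where B is its baseline, A is its response amplitude, and f is the response shape, scaled to a maximum of one. Time runs from drug arrival. Subtracting baseline leaves A × f(t), so the difference estimates A only when f is close to one.

That condition fails for early readings with 60 µg/ml mycophenolic acid. It acts indirectly through guanine nucleotide depletion, and f reaches only one half at about 190 minutes. Scoring must then wait hours for a sustained plateau.

Here the compound is CCCP, which blocks ATP production directly. At 40 µM, f reaches one half in about 20 minutes, peaks and declines. Two hours of frequent frames should contain that peak, so her plan is right.

She should find the time t* at which the mean trace is highest and calculate A ≈ F(t*) − B for each lineage, checking that dying cells or crowded channels have not created the crest. Waiting longer would only make f smaller.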